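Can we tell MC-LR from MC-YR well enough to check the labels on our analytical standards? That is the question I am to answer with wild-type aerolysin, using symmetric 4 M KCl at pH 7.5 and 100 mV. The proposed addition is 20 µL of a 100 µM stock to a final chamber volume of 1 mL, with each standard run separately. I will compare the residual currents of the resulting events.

First I need the final concentration: 100 µM × 20/1,000 is 2 µM. That might suit another nanopore assay, but here it overloads the pore with MC-LR. Blockades take on two levels and often do not return to baseline, which undermines a comparison of residual currents.

Both congeners work at 50 nM, forty times lower. I can dilute each stock to 2.5 µM and keep the same pipetting volume. A compromise of several hundred nanomolar would need its own check, since MC-LR behaviour between 50 nM and 2 µM is not established.

The voltage can stay, because this pair separates best at 100 mV.

Once recording, I will watch event shape. Should I see two levels, I will dilute, hold salt and voltage steady, and adopt the lower loading if stepped or uncleared events become a smaller fraction of the total. A quiet trace with tidy events that end promptly is a reason to try a longer acquisition.

I will prepare the 2.5 µM working stocks and run both standards at 50 nM.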